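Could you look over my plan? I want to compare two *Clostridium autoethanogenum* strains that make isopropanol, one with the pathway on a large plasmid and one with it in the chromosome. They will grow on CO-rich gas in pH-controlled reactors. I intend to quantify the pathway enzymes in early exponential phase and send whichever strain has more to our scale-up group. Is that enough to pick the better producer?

Add a later harvest. For the Hex#15 butanol and hexanol pathway in *C. ljungdahlii* fermenters, plasmid and integrated strains can start with similar enzyme totals, yet the integrated strain can hold nearly three times as much by stationary phase. Your organism and pathway differ, so take that as a reason to check your early ranking.

Run triplicates with the same gas, pH and antibiotic exposure, provided both strains are resistant. Quantify enzymes in early exponential phase and again as each strain enters stationary phase. Once isopropanol levels off, send the strain with the higher titer to scale-up.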